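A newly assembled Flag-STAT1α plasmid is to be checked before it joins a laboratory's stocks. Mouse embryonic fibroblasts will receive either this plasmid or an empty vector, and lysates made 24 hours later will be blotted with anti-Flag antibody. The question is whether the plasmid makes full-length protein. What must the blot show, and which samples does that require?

The antibody here recognizes the tag, and the design follows from that fact.

A band's intensity depends on how much of the antibody's target is present. With a phospho-Y701 antibody, that means the amount of STAT1 multiplied by the fraction phosphorylated. In transfected mouse fibroblasts, overexpression can raise that fraction without added interferon, even when the receptor subunit IFNAR1 is absent. Using such a band to measure signaling would therefore require checking the resting level and the induction.

With anti-Flag, phosphorylated and unphosphorylated molecules both count. Their sum is simply the amount of tagged protein, so the phosphorylated fraction drops out.

A band's position depends mainly on the length of the polypeptide. Full-length STAT1α runs near 91 kDa, the tag adds about 1 kDa, and a phosphate on Y701 will not make it resemble a truncated product.

Two samples and a size marker are therefore enough. Load equal protein, probe with anti-Flag, and accept the plasmid if a band of the expected size appears only in its lane.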